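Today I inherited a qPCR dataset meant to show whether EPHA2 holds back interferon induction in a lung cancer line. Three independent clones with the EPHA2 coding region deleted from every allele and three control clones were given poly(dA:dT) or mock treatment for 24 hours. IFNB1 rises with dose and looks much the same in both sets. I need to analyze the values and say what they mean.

Could the target have come back during stimulation? That is a concern with shRNA, where the gene is intact and transfected DNA may restore its transcript within a day, even with steady levels in controls. In that setting I would measure the target at harvest and, if it had recovered, move away from RNA interference.

These clones have no EPHA2 coding region, so there is nothing to restore. The ordinary comparison is the right one.

I will subtract reference Cq from IFNB1 Cq, average the technical replicates, and treat the clones as my biological replicates. Then I will test the genotype-by-treatment interaction on ΔCq, allowing for repeated measurements of each clone, and plot expression relative to mock-treated controls. The response still rises with dose, so I have unsaturated conditions in which a difference could appear.

If the confidence interval excludes an increase large enough to matter, I will report that losing EPHA2 does not appreciably enhance IFNB1 induction in these cells under these conditions.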